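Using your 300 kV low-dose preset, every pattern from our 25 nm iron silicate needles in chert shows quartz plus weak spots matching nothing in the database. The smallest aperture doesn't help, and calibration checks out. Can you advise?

The likeliest cause is double diffraction. Electrons diffracted by both needle and overlapping quartz produce spots belonging to neither lattice, and no aperture excludes that overlap. Check whether the unexplained spots repeat at the same offsets around strong quartz reflections.

Low dose preserves the problem. At 300 kV, quartz tends to amorphize faster than greenalite, so the beam can erase the host's spots and their double diffraction. Your needles may be more sensitive, so test an expendable one, and record any textures or iron valence first.

Illuminate the whole selected area at ordinary imaging intensity, condensing gradually if needed but never fully. Once the quartz spots become a halo, record your pattern. Needle spots should stay put, with no new ones.

If the needles fade too, return to low dose:

- Tilt several degrees off the quartz zone axis until the host diffracts weakly.
- Choose needles at the thinnest edge or projecting into a hole.
- Use nanobeam diffraction with a nearly parallel 5 to 10 nm probe, recording adjacent quartz for comparison. Recheck the dose because a small probe can quickly destroy the needle.
- Take a lattice image and measure its Fourier transform, watching for moiré fringes.

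Layer spacings near 7.2, 9.6 or 12 Å suggest greenalite, minnesotaite or stilpnomelane, respectively. Confirm greenalite by its roughly 23 Å superlattice.

If an isolated needle still won't match, stacking disorder or a superlattice may be defeating the search. Index the basal row by hand and collect EDS last, remembering that even amorphized quartz inflates silicon. If overlap remains troublesome, thin the section below about 50 nm with a low-voltage polish.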